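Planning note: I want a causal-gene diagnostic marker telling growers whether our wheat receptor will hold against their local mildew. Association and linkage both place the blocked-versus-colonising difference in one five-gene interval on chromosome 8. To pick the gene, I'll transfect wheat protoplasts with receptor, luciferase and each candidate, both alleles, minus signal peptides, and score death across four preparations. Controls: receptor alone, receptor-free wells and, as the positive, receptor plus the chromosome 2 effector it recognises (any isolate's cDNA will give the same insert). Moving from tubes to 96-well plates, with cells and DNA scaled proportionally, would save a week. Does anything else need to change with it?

The positive control carries information about the genetics. The receptor recognises a chromosome 2 effector, and any isolate's cDNA yields the same insert. Taken at face value, this means that colonising isolates also express an intact, recognisable effector, yet escape the resistance it should trigger.

Pairing a receptor with one candidate at a time is designed for the classical gene-for-gene case, in which the mapped locus encodes the recognised protein and virulence comes from losing or altering it. One allele then kills and the other does not. Here, chromosome 8 could encode a second recognised effector, but losing that would not explain why the first fails to stop colonisation. A more economical explanation is that the colonising allele suppresses recognition of the chromosome 2 effector, or the response that follows.

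The planned wells could not reveal such a suppressor. With only receptor and candidate present, there would be no death to prevent. All ten constructs could look inactive while every control behaved perfectly. The informative wells need receptor, chromosome 2 effector and candidate together, where suppression would appear as luciferase restored by the colonising allele relative to the allele from blocked isolates.

The change of vessel is a smaller concern. Proportional scaling preserves the ratio of DNA to cells, and the existing controls will show whether plates give adequate signal and killing. Four preparations address variation between batches, so a separate comparison with tubes would add little. Removing signal peptides remains appropriate for proteins acting inside the host cell, including a suppressor.

Move to plates, but add each candidate allele to receptor plus the chromosome 2 effector, comparing it with that same pair made up to equal DNA with empty vector. Keep the original wells, which still test for a second recognised effector. If a candidate gives allele-specific rescue, base the marker on that gene's distinguishing variant. If one instead gives receptor-dependent death only with the allele from blocked isolates, it becomes the marker candidate. If neither occurs, the evidence supports only a linked marker.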